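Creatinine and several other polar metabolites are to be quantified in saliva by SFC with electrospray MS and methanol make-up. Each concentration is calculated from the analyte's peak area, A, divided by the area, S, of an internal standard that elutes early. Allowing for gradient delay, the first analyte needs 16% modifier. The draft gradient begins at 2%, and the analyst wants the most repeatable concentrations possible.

For R = A/S, small errors obey δR/R ≈ δA/A − δS/S. If they are independent, relative standard deviations give RSD(R) ≈ √(RSD(A)² + RSD(S)²), so the noisier area dominates.

Starting low retains the standard but elutes it in CO2-rich flow, where spray pulsing can inflate RSD(S) despite make-up and stable retention. More modifier should reduce that term, while the first analyte sets the ceiling. Hence start a few points below 16%, near 12%.

Evidence is preliminary, so compare area and ratio RSDs over about six injections per start, checking resolution and solvent-front clearance.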